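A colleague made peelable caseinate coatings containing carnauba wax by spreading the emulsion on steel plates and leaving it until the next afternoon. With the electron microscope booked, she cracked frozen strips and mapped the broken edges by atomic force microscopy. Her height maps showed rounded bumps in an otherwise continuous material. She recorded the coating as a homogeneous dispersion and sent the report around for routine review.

The conclusion goes beyond the maps. Like electron images of a coated fracture, height maps describe shape. Neighboring wax-rich and protein-rich regions need not break at different heights, and the bumps suggest only that some wax remains internal.

The essential addition is a section in which lipid has its own color. She should repeat the coating with Sudan III dissolved in the wax, then inspect cross-sections at roughly 200× using differential interference contrast. A coating without wax will help distinguish edge halos from dye bands.

Both faces also need surveying when the electron microscope is free, over several fields at 1000–2500×, for crusts or irregular deposits. The face peeled from the steel matters as much as the exposed one, since wax can gather there despite its buoyancy.

Her label stands if dye extends through the thickness and the surfaces agree. Bands alongside internal globules would make the coating partly stratified. How often such layers escape notice is poorly established, so she should test her formulation without presuming the answer.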